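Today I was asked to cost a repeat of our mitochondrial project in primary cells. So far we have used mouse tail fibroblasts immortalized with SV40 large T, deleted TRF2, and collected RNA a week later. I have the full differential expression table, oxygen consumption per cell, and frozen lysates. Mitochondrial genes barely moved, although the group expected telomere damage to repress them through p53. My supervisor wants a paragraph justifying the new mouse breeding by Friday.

I could write that large T disabled p53, so repression never had a chance. But I haven't looked at whether p53 targets responded. Immortalization leaves the gene in place, and a week of uncapped telomeres can probably overwhelm the inhibition. I should expect induced targets and arrested cells.

Before budgeting, I'll rank the whole table by signed test statistic and run enrichment for the Hallmark p53 set and a senescence set. Then I'll inspect Cdkn1a, Mdm2 and Gdf15 together, since Cdkn1a has other activators.

If they are up, my paragraph must say that mitochondrial transcripts held steady despite induction of p53 targets. That weakens our hypothesis. A modest experiment in primary cells would still be worthwhile, because large T might dampen the response, but I can't promise it will uncover repression.

If they are flat, I'll check TRF2 and RAP1 loss, colony formation by escapers, and the Trp53 genotype before blaming large T.

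I'll also measure citrate synthase in those lysates and divide respiration by its activity. Enlarged cells can consume more oxygen simply by containing more mitochondria.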